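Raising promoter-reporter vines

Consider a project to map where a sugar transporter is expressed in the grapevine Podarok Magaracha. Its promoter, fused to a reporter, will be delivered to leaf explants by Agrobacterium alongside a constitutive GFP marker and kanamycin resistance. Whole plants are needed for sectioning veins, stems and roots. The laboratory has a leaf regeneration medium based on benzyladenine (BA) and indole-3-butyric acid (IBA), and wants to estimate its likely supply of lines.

An estimate drawn from untransformed regeneration would promise lines that never arrive. Most ordinary explants of this cultivar regenerate on BA and IBA, but inoculated, kanamycin-selected ones give fluorescent callus without transgenic plants. Increasing the IBA leaves the problem in place.

Occasional transgenic shoots do form when indole-3-acetic acid (IAA) is the auxin instead. Even then, they appear on only a few percent of explants at best, and most never elongate. Prepare modified Murashige and Skoog medium containing 0.4 mg/L IAA and 2.5 mg/L BA, omit the IBA, and inoculate explants by the hundred.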